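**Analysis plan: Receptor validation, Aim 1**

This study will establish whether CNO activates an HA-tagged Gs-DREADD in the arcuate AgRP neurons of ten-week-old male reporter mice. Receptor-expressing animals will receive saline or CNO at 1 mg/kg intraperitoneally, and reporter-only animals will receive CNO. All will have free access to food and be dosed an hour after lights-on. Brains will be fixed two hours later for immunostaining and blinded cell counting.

The primary outcome will be each animal's percentage of reporter cells positive for phosphorylated CREB (pCREB), compared between treated mice and each control. We will keep c-fos secondary and exclude no animal for its absence, because effective Gs signalling in these neurons need not induce it. Since supporting evidence is limited, a pilot will measure both markers. Its pCREB difference (Δ) and between-mouse standard deviation (σ) will set group size at approximately 16(σ/Δ)² + 1, giving 80% power at two-sided α = 0.05. Gq-derived c-fos effects will not inform this calculation.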